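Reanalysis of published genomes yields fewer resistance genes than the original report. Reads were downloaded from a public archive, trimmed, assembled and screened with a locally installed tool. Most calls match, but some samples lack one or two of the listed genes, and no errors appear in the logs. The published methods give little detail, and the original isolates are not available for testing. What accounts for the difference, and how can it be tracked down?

The likeliest cause is a difference in database, version or thresholds. Check that the missing genes exist in the local database, allowing for renamed alleles, then rerun at about 80% identity and 40% coverage and compare with a second tool. If you used RGI, add --include_loose and judge hits by identity and coverage, since its bitscore cutoffs can hide even a nearly identical, full-length gene.

Next comes assembly loss, since genes near repeats or at low depth can be split or discarded with short contigs. The quickest test is to map the untrimmed reads to the missing genes with KMA or SRST2. Good full-length coverage points to your pipeline, so search the unfiltered assembly and, if necessary, reassemble with gentler trimming or another assembler. Trace coverage suggests contamination behind the original call.

If no reads map, confirm the accessions and that every run downloaded completely, then ask the authors for their assemblies and settings. Failing that, report those genes as unsupported by the deposited reads.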